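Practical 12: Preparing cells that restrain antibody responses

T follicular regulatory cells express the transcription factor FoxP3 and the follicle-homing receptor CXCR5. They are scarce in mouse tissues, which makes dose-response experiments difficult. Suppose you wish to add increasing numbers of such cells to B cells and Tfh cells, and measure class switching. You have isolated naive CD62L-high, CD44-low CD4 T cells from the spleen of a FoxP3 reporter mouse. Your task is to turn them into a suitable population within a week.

**Principle.** One signal, TGF-β delivered at activation, induces both markers. The culture's own IL-2 maintains FoxP3 without shutting off CXCR5, so it should be neither supplemented nor blocked.

Combining standard Treg and Tfh recipes upsets this arrangement. The IL-2 of the first represses CXCR5. The anti-IL-2, IL-6 and IL-21 of the second undermine FoxP3, even if they are withheld until Tregs have formed.

**Procedure.**

1. Prepare a flat-bottom 96-well plate coated with 2 µg/mL anti-CD3 and 2 µg/mL anti-CD28.
2. Make complete RPMI containing 5 ng/mL TGF-β, 10 µg/mL anti-IFN-γ and 10 µg/mL anti-IL-4. These conventional doses need titration.
3. Dispense 4×10⁴ cells in 200 µL of this medium per well. Postponing TGF-β by one day largely forfeits CXCR5. For a bigger harvest, fill more wells, as crowding probably shifts IL-2 levels.
4. Set up gating controls lacking TGF-β, containing extra IL-2, and containing IL-6 with IL-21.
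5. Incubate for 3.5 days without replating. A predominance of FoxP3-only cells on day 1.5 is normal.
6. Sort the double-positives, which should make up roughly 40% or more.

**Checks.** Too many FoxP3-only cells at harvest suggest surplus IL-2 or delayed TGF-β. Too many CXCR5-only cells suggest an IL-2 shortage. Reporter fluorescence can persist after FoxP3 has gone, so confirm the protein intracellularly. Look for abundant Bcl6 and PD-1, little CD25, and expression of GITR and c-Maf. Then show that the cells reduce Tfh-driven IgG1 switching.

**Scope.** Tregs already induced in culture can gain CXCR5 when replated with only TGF-β and the two blockers. Tregs purified from immunised mice differ in that they retain FoxP3 when given IL-6 and IL-21 alongside TGF-β. The yields derive from one laboratory and may not hold for human cells. Compare any property beyond markers and suppression with freshly isolated Tfr cells.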